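An entomologist would naturally assume that a gland cavity left dark by a lipid dye holds no lipid. Yet in some species the gland wall keeps dye out, and the contents stain only after puncturing. Examining more intact glands just repeats the error.

An antibiotic can likewise appear useless against bacteria in catheter pieces implanted under rodent skin, probably because tissue plugs the tubes. Splitting them beforehand can reveal its activity. In each case, failed delivery passes for a negative result.

Users of our facility should bear this in mind for projects like the following.

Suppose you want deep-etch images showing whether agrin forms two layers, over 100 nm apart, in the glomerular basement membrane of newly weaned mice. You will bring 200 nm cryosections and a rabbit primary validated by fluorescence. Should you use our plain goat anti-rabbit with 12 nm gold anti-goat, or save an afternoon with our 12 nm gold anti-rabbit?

Gold is the agent needing delivery, and dense matrix probably obstructs it, like the wall or plug. The shorter protocol can leave too few particles to reveal either layer, however good the fluorescence.

Cutting the matrix open would disturb what you want to measure, so we recommend the three-antibody route. The unconjugated bridge may reach buried primaries and give gold more accessible sites. Block with IgG-free BSA, never goat serum. After the primary, try the bridge for two to three hours, wash, and apply gold anti-goat at about 1:15 for two hours. Please bring spare sections for no-primary and no-bridge controls.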